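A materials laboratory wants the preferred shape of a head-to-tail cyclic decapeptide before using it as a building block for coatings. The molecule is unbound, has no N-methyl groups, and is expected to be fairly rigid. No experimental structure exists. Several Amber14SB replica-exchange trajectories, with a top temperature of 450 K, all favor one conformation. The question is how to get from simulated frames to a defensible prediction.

A basin's share of frames reflects its equilibrium probability only after many entries and exits. The expected number of escapes is roughly the time spent there multiplied by a rate proportional to exp(−ΔG‡/kT). Ring closure can require neighboring ψ angles to flip together, making the barrier ΔG‡ so high that escapes are rare even at 450 K. Repetition leaves that barrier unchanged, so repeats can agree on a wrong answer.

It follows that crossings must be checked directly. Track the φ, ψ and ω angles that distinguish competing clusters. Raise only the ceiling until transitions recur both ways. A falling population at 300 K implicates trapping. Then change the sampler and, separately, substitute Amber96 ψ parameters. Only dominance despite reversible crossings reveals the model's true preference.

Because traps depend on the protocol, spurious basins tend to differ while the native one recurs. A basin unique to one of four equally weighted protocols can hold at most a quarter of the frames, whereas a shared basin collects from all four. This motivates the recipe.

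1. Run Amber96 and Amber14SB in generalized Born solvent, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).
2. Drop the first 10% and retain the 300 K frames.
3. Using a common reference, compare each RMSD histogram P with the mean Q, within and between protocols. Compute JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL is relative entropy. Values below 0.05 indicate agreement. Also inspect F = −kT ln(density) over RMSD and radius of gyration.
4. Join equal frame counts from each protocol and align the backbones.
5. Retain the coordinate principal components covering 80% of the variance, cluster with HDBSCAN, and report the largest cluster's centroid.

The weights were chosen by hand, so pooled populations are not equilibrium probabilities. Support comes mostly from rigid peptides, so check the prediction by NMR when possible.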